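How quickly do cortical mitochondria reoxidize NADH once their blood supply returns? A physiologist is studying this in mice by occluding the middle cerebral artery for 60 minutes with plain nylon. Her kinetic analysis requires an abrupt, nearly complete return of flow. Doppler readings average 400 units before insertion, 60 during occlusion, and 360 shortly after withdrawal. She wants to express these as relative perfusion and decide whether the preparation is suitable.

A Doppler signal S is approximately kF, where F is local perfusion and k depends on probe placement and tissue optics. With the probe fixed, dividing by the preocclusion signal S₀ cancels k:

Relative flow = 100 × S/S₀.

During occlusion this gives 100 × 60/400 = 15%, which meets the usual requirement of less than 20%. After withdrawal it gives 100 × 360/400 = 90%. Such recovery is expected because nylon acts chiefly as a physical obstruction.

The remaining deficit is 100 − 90 = 10 points. That would be troublesome if the aim were to show an antiplatelet drug improving reflow, since little would remain to improve. In that setting, a collagen coating can be used to leave a lasting deficit.

Here, however, restored flow is the starting condition for a metabolic measurement. Encouraging thrombosis would prolong the oxygen shortage and confound the mitochondrial kinetics. She should continue with plain nylon, verify occlusion and reperfusion in each mouse, and time NADH recovery from the return of flow.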